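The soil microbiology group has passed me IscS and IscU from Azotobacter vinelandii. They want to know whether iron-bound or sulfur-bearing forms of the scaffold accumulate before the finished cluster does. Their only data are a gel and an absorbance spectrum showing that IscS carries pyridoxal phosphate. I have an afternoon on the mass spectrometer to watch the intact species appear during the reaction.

I should run this in 200 mM ammonium formate at pH 8.0, and test it optically before my instrument session. My habitual ammonium acetate inhibits assembly by bacterial IscS and IscU, so a species might accumulate simply because the buffer is holding the reaction back. Bound cofactor does not tell me that the enzyme is turning over.

Each anaerobic mixture will contain 10 µM zinc-depleted IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, with 0.2 µM IscS added last. I will compare initial slopes at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. I expect formate to be slower too. Since I do not know the size of either buffer's effect on this particular pair, I will include an acetate cuvette.

Next I will infuse a fresh formate reaction and align cluster appearance with the absorbance trace. I will resist speeding it up with extra IscS, which piles up +32 Da sulfur adducts. Those form even without iron, so they cannot establish that assembly is under way.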